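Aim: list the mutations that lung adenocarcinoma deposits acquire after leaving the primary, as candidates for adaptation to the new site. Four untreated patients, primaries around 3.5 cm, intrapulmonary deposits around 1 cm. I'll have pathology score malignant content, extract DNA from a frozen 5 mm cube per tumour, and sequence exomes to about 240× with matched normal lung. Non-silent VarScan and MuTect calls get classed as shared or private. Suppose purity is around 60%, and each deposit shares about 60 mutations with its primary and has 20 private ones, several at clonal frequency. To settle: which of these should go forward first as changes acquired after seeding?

My first thought is that one small cube might miss shared mutations and make related tumours look independent. But truncal mutations occur throughout a primary, and 60 shared calls establish the relationship. Depth is also adequate: at 60% purity, a clonal heterozygous mutation in a diploid region gives roughly 70 variant reads out of 240.

Sampling matters much more when I ask what "private" means. A 5 mm cube is about 0.6% of a 3.5 cm primary, and subclones occupy patches. The seeding cell probably came from elsewhere, carrying its own lineage's mutations. Every cell in the deposit would inherit those, so they would look private and clonal despite arising before departure. A mutation acquired afterwards becomes clonal only if its lineage takes over the deposit. Unsampled ancestry could therefore easily explain all the clonal private calls, and sequencing the same cube more deeply would not fix that.

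Subclonal private mutations are more likely to postdate seeding, although several founding cells could also produce them, and most will be passengers.

So I would put none forward yet as acquired after seeding, and I would read the tempting clonal ones as probably inherited from the primary. First I would deep-sequence all 20 private sites per deposit across many separated regions of its primary, including archival blocks, and drop any found there. Among the survivors, well-supported mutations that remain subclonal after purity and copy number correction have the best claim to late timing. Clonal survivors remain "not detected in the primary", and adaptation would need functional evidence either way.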